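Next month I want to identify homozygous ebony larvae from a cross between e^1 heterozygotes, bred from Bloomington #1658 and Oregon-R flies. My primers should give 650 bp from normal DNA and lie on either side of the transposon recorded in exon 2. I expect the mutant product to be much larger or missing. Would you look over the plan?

Each band reflects the length of DNA copied between your primers, and in e^1 stocks #1658 and #8443 that length is roughly wild type. Your mutants would therefore pass as normal. Because labs get differing results, first amplify dark homozygous adults, known heterozygotes, Oregon-R and a water control. Keep the assay if water stays blank and all three genotypes differ. Otherwise, once contamination is excluded, validate another e^1 marker or take e^11 (Bloomington #497), whose deletion cuts about 500 bp from its flanking product. Cross when your chosen assay also identifies heterozygotes.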